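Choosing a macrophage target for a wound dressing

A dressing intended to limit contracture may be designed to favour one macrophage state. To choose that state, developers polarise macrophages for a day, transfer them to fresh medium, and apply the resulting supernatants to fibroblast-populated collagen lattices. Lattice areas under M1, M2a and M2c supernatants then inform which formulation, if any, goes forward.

Similar areas do not justify abandoning a target, because the transfer discards the early M1 burst of TNF-α, IL-1β and IL-18. Before choosing, assay the 0–24 hour medium alongside the later one. Where distinguishing cytokines disappear, reconstitute each early profile from recombinant proteins, excluding the polarising agents, which can alter compaction themselves. Verify that restoring the agents, aged for 24 hours without cells, reproduces the original early medium's effect at equal serum. Then base the choice on the agent-free mixtures, remembering that they represent only the factors included.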